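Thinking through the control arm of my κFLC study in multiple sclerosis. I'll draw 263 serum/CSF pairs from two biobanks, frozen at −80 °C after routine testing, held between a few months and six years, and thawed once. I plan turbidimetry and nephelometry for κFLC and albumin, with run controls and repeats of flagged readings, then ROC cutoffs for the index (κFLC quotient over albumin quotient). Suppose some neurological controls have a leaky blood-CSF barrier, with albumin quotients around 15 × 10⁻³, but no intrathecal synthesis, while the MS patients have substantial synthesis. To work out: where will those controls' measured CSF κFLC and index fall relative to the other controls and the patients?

The obvious reading is that a leaky barrier admits more serum κFLC, raising the CSF concentration. An albumin quotient of 15 × 10⁻³ is about three times a typical value, so I expect roughly two to three times the CSF κFLC of other controls with similar serum levels. Dividing by the albumin quotient largely cancels that rise.

Could six years of storage distort this? There would have to be large losses that differed between CSF and its paired serum, since equal proportional losses cancel in the quotient. Light chains keep well at −80 °C, and these samples are thawed only once. Even a 10–20% drift would be small beside the roughly tenfold or greater separation expected from substantial synthesis, so storage won't change the ordering.

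The obvious reading holds. Leaky-barrier controls will have raised CSF κFLC, roughly 0.3–0.6 mg/L, generally below the patients' several mg/L. Their index will sit with the other controls, at roughly 1–3, below usual cutoffs of around 6 and far below the patients' values in the tens to hundreds.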